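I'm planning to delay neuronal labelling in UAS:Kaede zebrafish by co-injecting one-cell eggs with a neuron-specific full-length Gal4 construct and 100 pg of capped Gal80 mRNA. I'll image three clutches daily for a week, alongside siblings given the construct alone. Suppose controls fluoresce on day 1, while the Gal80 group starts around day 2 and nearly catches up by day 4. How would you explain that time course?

That time course fits temporary repression by Gal80, which wears off as the injected mRNA and its protein disappear.

The mRNA is translated within hours, so Gal80 is already present when the neuronal promoter starts making Gal4. It binds the C-terminal activation domain of full-length Gal4 and keeps UAS:Kaede silent. The mRNA is largely gone after roughly a day or two, and the protein is degraded and diluted while neurons continue making Gal4. Free Gal4 therefore emerges around day 2, with cells escaping at different times according to their plasmid load. Kaede is stable and accumulates, so the delayed group approaches the controls by day 4.

Could a yeast protein simply be slowing development? Gal80 is a specific Gal4-binding partner, not a general transcriptional repressor, and 100 pg is an ordinary mRNA dose. Shifting labelling by a whole day through toxicity would require grossly retarded embryos, obvious in your daily images, so that is an unlikely explanation. You can use days 2 to 4 as the window in which labelling switches on.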